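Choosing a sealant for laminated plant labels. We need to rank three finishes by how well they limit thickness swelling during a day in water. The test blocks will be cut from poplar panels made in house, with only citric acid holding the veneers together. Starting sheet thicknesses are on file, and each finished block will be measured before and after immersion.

1. Treat one face per joint with 134 g/m² of 50% acid, leaving its partner untouched. Treating both can open the joints, and those gaps could be mistaken for swelling under a poor sealant.
2. Dry, stack treated against untouched wood, and press at 180 °C with staged pressure reaching 3 MPa, since bonding requires intimate contact.
3. Before sealing, require closed edges and 1 N/mm² in dry shear, so that faulty panels cannot distort the ranking.
4. Soak unsealed controls too, because the wet strength of these joints is uncertain.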